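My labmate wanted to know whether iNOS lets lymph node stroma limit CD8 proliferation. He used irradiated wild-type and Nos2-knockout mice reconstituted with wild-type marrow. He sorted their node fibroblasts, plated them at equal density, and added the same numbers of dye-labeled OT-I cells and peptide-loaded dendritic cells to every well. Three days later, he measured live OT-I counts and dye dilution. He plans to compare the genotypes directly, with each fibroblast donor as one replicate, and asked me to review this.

Every well began with the same number of T cells, supplied by pipette. Counts from iNOS-deficient chimeras can mislead when priming happens inside the animal, where irradiated knockout nodes may fail to trap circulating lymphocytes and poor recruitment resembles poor division. These T cells never had to enter a node, so no check of node swelling is needed. He should go ahead and compare log counts and dye dilution between genotypes as planned. The result will describe suppression in culture, which may be stronger than in a mouse.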